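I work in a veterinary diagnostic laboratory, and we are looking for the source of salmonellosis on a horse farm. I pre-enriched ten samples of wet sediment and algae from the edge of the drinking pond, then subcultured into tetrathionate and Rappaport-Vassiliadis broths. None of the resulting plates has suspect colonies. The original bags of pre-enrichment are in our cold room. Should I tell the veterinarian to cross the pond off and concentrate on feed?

Plate those bags before you reply. Salmonella from surface water can be culturable in a pre-enrichment even though neither selective broth yields it, and cells from a pond margin may behave likewise.

Today, working at BSL-2, mix each bag and streak a loopful onto XLT-4 with no broth in between. Incubate at 37°C and inspect after one day and again after two. Purify as many as three suspect colonies per sample and confirm them by agglutination or PCR. One confirmed isolate makes that sample positive, whatever the broths showed. Send it for typing alongside the horses' isolates before naming the pond as the source.

If these plates are also negative, report "not detected" and mention the cold storage, which may have cost some cells. Next time, streak on the day you inoculate the broths.

The evidence for this step is limited and comes from creek water, so its yield from sediment is uncertain. Competing organisms may overgrow the plates, particularly after plain pre-enrichment at 37°C. Note any overgrowth, and record which route supplies each isolate.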